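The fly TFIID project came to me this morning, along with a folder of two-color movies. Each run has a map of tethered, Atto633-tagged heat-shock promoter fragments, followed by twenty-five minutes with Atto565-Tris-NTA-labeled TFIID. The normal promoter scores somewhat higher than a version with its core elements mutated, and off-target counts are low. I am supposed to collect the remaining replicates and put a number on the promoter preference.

These counts arise whenever the protein's label lingers at a mapped position, whatever holds it there. That could be TFIID gripping DNA, or it could be Atto633 attracting Atto565-Tris-NTA, as has been reported. With true binding p and an independent artifact fraction a, I would see p + (1 − p)a, which understates the preference. Low off-target counts can't exclude this, because empty surface has no mapping dye.

Bleaching would leave the dye's remains on every template, so I need new constructs before more replicates. I'll put an NdeI site about six bases from the labeled primer's 5′ end and verify a single cut that spares the footprint and flanks. Then I'll map both templates sequentially in one field with beads, digest with the lasers off, and rinse. After reimaging and correcting drift, I'll add TFIID and score only positions that lost their dye.

The report is qualitative, so our old movies may be fine. Comparing cut and uncut mutant DNA, with labeled TFIID and with label alone, will tell me.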